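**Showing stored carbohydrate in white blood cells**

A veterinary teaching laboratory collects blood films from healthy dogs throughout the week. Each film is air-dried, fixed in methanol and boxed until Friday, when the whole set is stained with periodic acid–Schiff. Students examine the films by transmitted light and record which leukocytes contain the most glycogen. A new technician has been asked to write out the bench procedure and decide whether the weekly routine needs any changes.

The routine can stay as it is. The choice of fixative depends on the carbohydrate and how it will be read. Methanol causes trouble in fluorescence measurements of Toxoplasma cyst amylopectin, where fixation and storage in it reduce brightness and the insoluble granules gain nothing from being kept out of water. Such cysts belong in 4% paraformaldehyde for 30 minutes and then in phosphate-buffered saline at 4 °C.

Here the target is leukocyte glycogen, judged by visible color. Glycogen can escape into water, so leaving films in buffer until Friday would risk losing the material the class has come to see. Alcohol fixation and dry storage are appropriate.

1. Spread thin films and let them dry completely.

2. Fix them in absolute methanol for about 10 minutes. Dry them again and box them away from moisture.

3. On staining day, treat a spare film with diastase according to the supplier's directions. Incubate a matching film in the same solution without enzyme.

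4. Oxidize all films in periodic acid, using the strength and time specified for blood films in the staining kit, and rinse with distilled water.

5. Apply Schiff reagent for the kit's stated time. Use the brightfield strength, since dilutions intended for fluorescence may give little visible color.

6. Wash in running tap water for 5 to 10 minutes to develop the magenta.

7. Counterstain lightly with hematoxylin, rinse, dry and mount.

8. Examine a region where the cells lie separately, and grade the cytoplasm of each cell type as negative, weak or strong.

Mature neutrophils should stain strongly and serve as a built-in positive control, while most lymphocytes show little color or a few granules. Staining that disappears with diastase but remains on the matching film can be attributed to glycogen. When both controls behave properly, students can take their grades at face value.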